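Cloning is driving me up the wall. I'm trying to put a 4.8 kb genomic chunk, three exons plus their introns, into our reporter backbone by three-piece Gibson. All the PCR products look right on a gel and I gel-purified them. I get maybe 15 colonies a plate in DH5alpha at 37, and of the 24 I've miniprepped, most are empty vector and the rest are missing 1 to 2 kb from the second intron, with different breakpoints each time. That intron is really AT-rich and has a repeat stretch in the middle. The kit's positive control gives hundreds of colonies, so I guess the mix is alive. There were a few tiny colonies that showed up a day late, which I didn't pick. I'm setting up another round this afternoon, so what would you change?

The repeat is probably deleting in E. coli, and those tiny late colonies may be your intact clones.

1. Pick them now, grow at 30°C, and screen across both junctions and the repeat.
2. Transform today's assembly into NEB Stable or Stbl3. Recover and plate at 30°C, wait up to two days, and pick small colonies.
3. Cut the empty background by DpnI-treating a PCR-amplified backbone, or redigesting a cut one. Include a backbone-only control.
4. Use about 50 ng of backbone with a twofold molar excess of each insert for 60 minutes at 50°C, keeping overlaps outside the AT-rich stretch.

Harvest cultures before saturation and get whole-plasmid sequencing, again after scaling up. If deletions persist, switch to a low-copy backbone. As a last resort, remove the repeat, keeping about 300 bp at each intron end, and check splicing still matches.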